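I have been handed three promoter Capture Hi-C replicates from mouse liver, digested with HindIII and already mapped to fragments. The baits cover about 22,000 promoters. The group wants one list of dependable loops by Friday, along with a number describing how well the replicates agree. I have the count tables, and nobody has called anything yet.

My biggest decision is what counts as a match. Each library samples few ligation products, so one loop can peak on different fragments, and an exact join would discard it. Exact agreement also reflects the caller, running from under 10% for ChiCMaxima to about half for GOTHiC, whose calls can nevertheless overlap active chromatin least.

I will first drop trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates. Following ChiCMaxima, I will smooth each bait's counts within 1.5 Mb by loess (span 0.05), separately per replicate, and find maxima in sliding windows of 20 covered fragments. Window size is the most influential calling setting, so I will also try 50, expecting fewer, better-supported calls that favor short distances. A maximum stays if its smoothed signal exceeds exp(mean(ln count)) over that bait's covered fragments in the same 30 kb distance bin.

Next I will measure how far each call lies from the nearest same-bait call in each other replicate. That distribution sets my tolerance, starting from 20 kb, or about five fragments. The final list needs support within that tolerance in all three replicates. I will report exact and tolerant agreement, using each replicate's total calls as the denominator.

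To check, I will overlay quantile-normalized, smoothed profiles and see whether unmatched calls sit on shared peaks. For CTCF, H3K27ac and H3K4me1, I will divide the fraction of called other ends overlapping peaks by that fraction among all mappable non-bait fragments. Such enrichment is only indirect support.

Labs have mixed results, so I need to test this here, comparing CHiCAGO under identical matching rules. Any final CHiCAGO list should come from a joint run.

My handover must explain that 20 kb cannot single out enhancers, that local maxima have no significance score and unknown sensitivity, and that individual loci deserve both callers.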